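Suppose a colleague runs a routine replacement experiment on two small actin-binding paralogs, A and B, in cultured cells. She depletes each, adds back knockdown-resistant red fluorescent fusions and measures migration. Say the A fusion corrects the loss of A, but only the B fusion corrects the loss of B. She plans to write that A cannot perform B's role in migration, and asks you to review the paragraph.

Self-rescue shows only that a construct is sufficient for one job at one dose. A small actin-binding protein carrying a larger fluorescent tag can correct its own depletion and fail to correct a paralog's, even though the untagged protein succeeds in that same assay. The tag might hinder the protein, or the untagged construct might just make more of it. Her data therefore support a statement about the fusion alone.

The review should ask for one more construct, knockdown-resistant untagged A. She should run it beside the fusion in B-depleted cells, along with control cells, unrescued cells and rescue with B. An immunoblot probed for A will show how much of each form is present.

If untagged A restores migration, A can substitute at that dose and her sentence must go. If it fails despite adequate expression and rescue of A depletion, while B succeeds, the sentence stands. Until she knows which, she should write only that the A fusion did not restore migration after B depletion.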